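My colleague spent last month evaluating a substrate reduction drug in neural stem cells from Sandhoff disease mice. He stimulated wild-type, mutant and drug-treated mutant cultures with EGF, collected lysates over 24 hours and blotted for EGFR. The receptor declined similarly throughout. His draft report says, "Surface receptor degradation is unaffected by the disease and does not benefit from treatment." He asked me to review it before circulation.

The blots support a smaller statement, which is that these stem cells degrade EGFR normally. Storage defects can emerge only once cells become neurons, and even then EGFR may be cleared while a lipid-raft receptor such as CAR, the coxsackievirus and adenovirus receptor, stays put. His design would miss that defect and any improvement in it.

I recommend differentiating all three groups and measuring both receptors. He should bind EGF, or recombinant canine adenovirus type 2 fiber knob for CAR, in parallel wells (200 ng/mL, 15 minutes, 4°C), then replace it with plain medium at 37°C. Reasonable first harvests are 0, 0.5, 4 and 24 hours for EGFR and 0, 0.5 and 2 hours for CAR, revised until wild-type neurons lose both convincingly. Each receptor needs its own plot of actin-normalized signal as a percentage of baseline.

Should just one persist in mutant neurons, he can describe a cargo-selective defect and judge the drug against it. The supporting evidence is sparse and involves enzyme replacement in another disorder, so only this experiment can tell him whether it applies here.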